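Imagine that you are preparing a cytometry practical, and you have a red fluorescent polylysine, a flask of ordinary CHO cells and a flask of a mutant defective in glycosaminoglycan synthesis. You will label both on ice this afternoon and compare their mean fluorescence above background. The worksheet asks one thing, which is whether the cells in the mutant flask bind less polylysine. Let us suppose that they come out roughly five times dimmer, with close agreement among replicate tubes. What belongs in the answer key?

The answer is yes, and it is worth seeing why you can give it with no extra work.

There are occasions when you must question what is growing in a mutant flask. Even a young stock may include heparan sulfate-positive cells, which can go on to dominate it. The two flasks then look alike, and a student could wrongly decide that the probe ignores glycosaminoglycans. Before accepting that conclusion, or putting a number on the sugars' contribution, you would stain that passage for heparan sulfate.

But think about which way the error runs. Stir some bright, parent-like cells into a dim population, and its mean goes up. Keep stirring them in, and the difference between flasks fades away. At no point does the mixing open a gap where there was none.

Our worksheet asks only whether the mutant binds less, and we have a fivefold difference. Removing any hidden parent-like cells would simply widen it. So take the comparison at face value, and put in the key that the mutant cells bind less.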